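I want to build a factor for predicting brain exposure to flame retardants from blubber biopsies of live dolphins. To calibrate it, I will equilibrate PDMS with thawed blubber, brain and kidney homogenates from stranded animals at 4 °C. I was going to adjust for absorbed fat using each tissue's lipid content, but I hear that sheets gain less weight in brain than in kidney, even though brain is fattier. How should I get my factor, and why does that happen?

Sheets do gain only about half as much in brain, and the reason is still a puzzle. Perhaps its membrane lipids pass into silicone less easily than storage fats, or perhaps the organs leave different amounts of water or debris behind.

Drop the adjustment by lipid content. Absorbed lipid adds flame retardants to the extract, and misjudging it would build a bias into every biopsy prediction.

Weigh each clean, dry sheet on a microbalance. After exposure, wipe, briefly rinse, dry and weigh it again. Run triplicates and blanks per tissue to confirm that the gain is above noise and is accounted for by extractable lipid, net of blanks.

Try each sheet's own fractional gain, f, first, in C = A / [m(1 + Kf)]. A is the blank-corrected amount, m the initial mass and K the compound's lipid/PDMS partition coefficient, roughly 23 if you lack a specific value. Use tissue-mean gains if noise dominates.

Once the checks pass, divide corrected brain by corrected blubber within each dolphin, and base your factor on those ratios.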